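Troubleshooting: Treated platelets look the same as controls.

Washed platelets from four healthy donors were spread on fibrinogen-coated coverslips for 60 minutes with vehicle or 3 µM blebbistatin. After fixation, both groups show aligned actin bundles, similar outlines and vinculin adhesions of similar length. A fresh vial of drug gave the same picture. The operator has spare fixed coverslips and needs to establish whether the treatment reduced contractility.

The telling detail is the dose. Around 1 µM blebbistatin roughly halves traction, whereas outlines and alignment hold until above about 16 µM. Little myosin activity seems necessary to build a normal-looking platelet, and even sharper images reveal little change in adhesion length. What loosens is the packing inside the structures.

Remedy: Use the spare coverslips for three measurements.

1. Record vinculin by STORM with Alexa Fluor 647. Run DBSCAN within adhesions, starting at a 17 nm radius and 15 points. Expect greater cluster area and fewer localisations per unit cluster area.
2. On separate coverslips, record phalloidin by STED with 20 nm pixels. Divide the background-subtracted integral of each perpendicular bundle profile by its full width at half maximum. Expect a decrease.
3. Co-stain myosin IIA for STED and segment with one threshold. Expect lower median cluster intensity.

Process each donor's coverslips together with identical settings, sample 20 to 50 cells per condition blind, and compare paired donor summaries. These indirect indicators rest on limited evidence, so verify the force reduction on micropost arrays.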